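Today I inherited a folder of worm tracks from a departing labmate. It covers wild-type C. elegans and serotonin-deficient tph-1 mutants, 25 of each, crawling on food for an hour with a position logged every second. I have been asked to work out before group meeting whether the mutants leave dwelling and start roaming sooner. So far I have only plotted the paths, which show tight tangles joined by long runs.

My instinct is a Gaussian hidden Markov model on log speed, but a single twitch could then register as leaving dwelling. I need Student's t emissions, with five degrees of freedom, to blunt those outliers. While fitting, I'll tie the states to one covariance and pin switching at 1/86,400 per frame, then see whether other penalties change my conclusion.

Turning angle would mostly give me jitter and reversals, so I'll simply flag negative dot products between successive velocities. I'm keeping acceleration alongside speed, both as asinh(value/noise), since their coupling marks dwelling.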